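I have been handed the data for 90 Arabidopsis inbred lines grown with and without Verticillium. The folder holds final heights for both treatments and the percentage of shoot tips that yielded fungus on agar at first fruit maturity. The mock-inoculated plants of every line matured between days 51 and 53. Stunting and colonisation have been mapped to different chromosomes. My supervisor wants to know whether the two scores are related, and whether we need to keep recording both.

Before I correlate these scores, I should ask whether anything could connect them despite their separate loci. Development time can do that when a population mixes fast and slow lines. Shoot invasion begins around flowering, and slow lines can be less colonised while also losing more of their height. The least stunted lines then tend to carry the most fungus.

Here, though, all the controls matured within two days of each other. That is the right treatment to judge by, since infection itself shifts timing. With practically no spread in development, this route can contribute very little, and the ordinary analysis will do.

I will divide each line's mean inoculated height by its mean control height, plot that ratio against the percentage of colonised tips, and report the plain correlation with an interval from resampling lines. The separate loci make a weak relationship a reasonable expectation, and the plot will test it. Unless height turns out to predict colonisation closely, I will advise recording both and selecting on each separately.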